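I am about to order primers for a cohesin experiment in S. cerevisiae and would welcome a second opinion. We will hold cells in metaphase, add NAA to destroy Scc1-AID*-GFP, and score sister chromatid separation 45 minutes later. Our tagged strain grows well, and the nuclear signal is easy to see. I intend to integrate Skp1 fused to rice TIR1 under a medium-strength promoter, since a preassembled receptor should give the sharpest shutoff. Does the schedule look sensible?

Your schedule calls for plain TIR1. In budding yeast, attaching Skp1 can slow degradation, despite the assembly logic and its benefit in fission yeast. Allow roughly two hours for nuclear clearance with the fusion, but only twenty minutes or so without it. The price is losing perhaps a third of your Scc1 beforehand, which the fusion would largely avoid, so check that cohesion holds without auxin. These estimates come only from reporters. Before scoring chromatids, add 1 mM NAA and image every few minutes to confirm that Scc1 disappears in time.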